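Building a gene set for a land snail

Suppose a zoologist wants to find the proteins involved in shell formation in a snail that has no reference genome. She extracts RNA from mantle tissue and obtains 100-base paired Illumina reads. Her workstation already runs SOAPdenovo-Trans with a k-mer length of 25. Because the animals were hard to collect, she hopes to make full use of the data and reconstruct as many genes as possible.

Raw reads carry errors and adapter remnants, and assemblers differ in how much cleaning they need. Light trimming slightly improves completeness in Trinity and Trans-ABySS, yet can halve recovery of conserved BUSCO genes in SOAPdenovo-Trans at k = 25. The zoologist should therefore run Rcorrector, followed by Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even at the cost of a quarter of her reads. With such input, SOAPdenovo-Trans can rival or surpass Trinity at k = 21 or with multiple k-mers. Because the evidence is narrow, she should compare these options by BUSCO on her own reads.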